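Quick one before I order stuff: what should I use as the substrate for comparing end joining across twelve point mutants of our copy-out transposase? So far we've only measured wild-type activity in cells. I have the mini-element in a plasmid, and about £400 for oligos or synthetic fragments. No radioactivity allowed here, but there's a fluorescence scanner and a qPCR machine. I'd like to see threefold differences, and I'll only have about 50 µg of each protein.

I'd use a linear PCR amplicon of your mini-element with 100 to 200 bp of flank on each side, and measure joining by qPCR across the junction. It's cheap, sensitive and free of junctions formed in bacteria once the template is removed. Supercoiled donor can make an active copy-out transposase look dead in vitro, though the preference depends on the enzyme. Since you only have cell data, first test wild type on the amplicon, plasmid linearised in the backbone before adding protein, and supercoiled plasmid, then make one large batch of the winner.

Your budget should cover:

- Primers for the substrate, two outward-facing pairs to try for a 100 to 200 bp junction product, and an internal pair for normalising input.
- A synthetic junction fragment for the standard curve, ideally matching the junction made in cells. Keep it well away from reaction setup.
- A junction-assay hydrolysis probe, but only if SYBR proves noisy.

Start with 20 µl containing 10 nM DNA, 25 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2, 1 mM DTT and 0.1 mg/ml BSA at 37°C. Titrate wild type from 0.1 to 1 µM and sample from 15 minutes to four hours. Stop with EDTA, digest with proteinase K, heat-inactivate and dilute a hundredfold. For a 50 kDa protein, 50 µg gives about 100 reactions at 0.5 µM.

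Compare the mutants at subsaturating protein while product is still rising linearly, using three independent reactions with wild type on every plate. Threefold is about 1.6 cycles, which is comfortably measurable. Include no-protein and catalytically dead controls, aim for wild type at least a hundredfold above them, and sequence its product once.

Fluorescent end duplexes on a denaturing gel are better if you later need to separate nicking from joining, but they need efficient pairing in trans and joining may be too rare to see, so I'd hold off buying them. A preformed junction substrate would measure integration instead. If no substrate works with wild type, try manganese, then fall back on the same qPCR in cells, checking expression by western.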